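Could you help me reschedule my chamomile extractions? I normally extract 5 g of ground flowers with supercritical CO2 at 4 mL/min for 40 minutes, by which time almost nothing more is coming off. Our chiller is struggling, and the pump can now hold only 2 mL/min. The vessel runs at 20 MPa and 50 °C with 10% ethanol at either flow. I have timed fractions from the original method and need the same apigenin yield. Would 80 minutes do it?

A hasty comparison at 40 minutes could make the slower method look inferior when the flowers have simply received half the solvent. Your 80 minutes is the right setting to use.

Extra time can disappoint when the fluid becomes a weaker solvent, as with less ethanol. Yield may then level off lower or may eventually nearly catch up. Reports differ, so such a change needs its own curve and plateau. Your pressure, temperature and ethanol percentage are unchanged, however, so the flowers meet the same fluid and you can keep the existing plateau.

Match the solvent-to-feed ratio, which is flow × time / plant mass. The original method supplies 4 × 40 / 5 = 32 mL/g, and delivering that at 2 mL/min takes 80 minutes. Keep the grind and packing as they are. Compare the first run's total with your normal yield as a routine check. If diffusion out of the particles limits the rate, the longer contact may even let you finish somewhat earlier.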